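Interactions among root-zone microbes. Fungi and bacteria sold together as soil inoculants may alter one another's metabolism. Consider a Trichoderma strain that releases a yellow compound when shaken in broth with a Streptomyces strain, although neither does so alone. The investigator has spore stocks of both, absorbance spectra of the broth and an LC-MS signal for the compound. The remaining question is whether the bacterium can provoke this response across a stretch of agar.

The chief requirement is a thin mycelium. A uniformly nutritious plate, even one of minimal medium, produces crowded growth on which induction can be missed, possibly because the inducer is shared among too much biomass. Food is therefore restricted to two small plugs.

1. Prepare agar containing, per litre, 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. Add no carbon or nitrogen source.
2. Remove two discs 15 mm across. Use several separations, since no optimum is established.
3. Fill one hole with fungal minimal agar containing 1% glucose, 10 mM nitrate and necessary supplements.
4. Fill the other with M79 agar, which contains 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.
5. Apply 1 µL of spores to each plug, starting from 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. Prepare fungus-only plates as well.
6. Incubate for about seven days at 30°C, inspecting daily because Trichoderma spreads quickly. A positive plate yellows on the near side before the colonies meet. Weak colour calls for sparser growth before any negative verdict.
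7. Exclude contact through buried hyphae by confining the bacterium in dialysis tubing, or by substituting 10 µL of sterile-filtered seven-day supernatant on a small plate. Both give paler responses.
8. Divide the agar across both colonies into 1 cm squares. Extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and check that absorbance at 400 nm rises with the compound's LC-MS signal.

Support for this design is qualitative and does not distinguish density from direct nutrient effects. Its suitability for a new fungus is judged from the fungus-only plates, where hyphae must spread without colouring. A positive result does not establish signalling at a distance in soil.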